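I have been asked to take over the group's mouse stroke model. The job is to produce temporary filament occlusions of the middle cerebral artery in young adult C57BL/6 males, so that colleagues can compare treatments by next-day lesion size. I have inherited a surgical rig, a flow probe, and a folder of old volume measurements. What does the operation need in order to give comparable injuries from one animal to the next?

My instinct is to ligate the common carotid, but I should ask what else it supplies. In something like half of this strain, the posterior cerebral artery has no basilar connection and lives on carotid blood. Even a temporary ligature could kill hippocampus and thalamus in those animals and give me double the lesion. I would be measuring their anatomy along with the treatment.

So I need three things at once. I will work through the external carotid stump and leave the common and internal carotids free. I will tie off the pterygopalatine artery for the 60 minutes only, since collateral blood would otherwise soften the insult. I will also order 1.5 mm coatings, 0.23 mm across for 20–26 g animals, because a long one could plug the posterior artery anyway.

I want a Doppler fall above 80%, although that tells me nothing about the back of the brain. The evidence is slim and has not held up uniformly elsewhere, so I will read the posterior sections myself before promising anyone consistency.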